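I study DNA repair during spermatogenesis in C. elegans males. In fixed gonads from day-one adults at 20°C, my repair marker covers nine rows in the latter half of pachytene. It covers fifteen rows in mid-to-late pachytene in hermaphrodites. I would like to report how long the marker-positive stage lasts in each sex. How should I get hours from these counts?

Most people would apply one row per hour, but hermaphrodite nuclei slow to roughly 0.8 in mid-pachytene and 0.57 in late pachytene, making transit there about half again as long. Males need their own measurements, since neither figure is established for them. In each sex, photoconvert about three rows of Dendra2-tagged H2B with 405 nm light where your marker appears. Reimage before the band leaves that region, and divide its center's displacement by the elapsed hours. Repeat for each region crossed, with at least five gonads each and biological replicates. Then compare the sexes using Σ(rows ÷ local rate).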